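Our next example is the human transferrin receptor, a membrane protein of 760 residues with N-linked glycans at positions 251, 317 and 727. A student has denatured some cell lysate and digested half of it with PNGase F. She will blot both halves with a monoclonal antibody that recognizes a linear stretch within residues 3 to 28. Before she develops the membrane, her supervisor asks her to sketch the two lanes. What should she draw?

The epitope lies in the cytoplasmic tail, over two hundred residues from the nearest N-glycan. We check this because PNGase F turns each glycosylated asparagine into aspartate. When that happens within or beside an epitope, the lane can go blank, even if the antibody has no need for the sugar. Here the enzyme leaves the recognized stretch unchanged. She should therefore draw the usual picture, with a band in each lane and the digested one running lower, and she can read that shift as the removal of N-glycans.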